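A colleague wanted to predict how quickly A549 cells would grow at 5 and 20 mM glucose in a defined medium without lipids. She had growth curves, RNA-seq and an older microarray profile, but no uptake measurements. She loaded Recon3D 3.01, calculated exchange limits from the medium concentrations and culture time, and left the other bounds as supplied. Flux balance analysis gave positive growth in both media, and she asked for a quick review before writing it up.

These growth rates depend on material the cells never received. Biomass phospholipids need the generic acyl groups Rtotal, Rtotal2 and Rtotal3, which this release cannot make from real fatty acyl-CoAs. A default triglyceride sink runs as a source and supplies them, along with extra carbon and energy. Closing it gives zero growth at any glucose level, so she must repair the network first.

1. Close sinks, demands and all uptake except medium components and oxygen. Keep the default secretion bounds.
2. Add the cytosolic reaction stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. Equal shares are an assumption, so use measured composition if available, keeping CoA balanced.
3. Add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA.
4. Test each donor with a temporary demand, because one blocked donor disables the pool. Check the octadecadienoyl isomer, since human cells cannot synthesise linoleate.
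5. Confirm phospholipid production and growth. Then close all uptake and verify that no ATP or carbon can be produced.

She can now compare media. Limits based on concentration divided by time can exaggerate glucose dependence. If her measured growth plateaus while the prediction keeps rising, she can add expression limits.

1. Replace each RNA-seq zero with (gene's array intensity ÷ array median) × RNA-seq median, since a single zero can abolish growth. Give unmatched genes the maximum observed value.
2. Score reactions by summing over isoenzymes and taking the minimum over subunits.
3. Cap each permitted direction at α × score, leaving reactions without genes unchanged.
4. Lower α from a nonlimiting value until the growth pattern matches hers.

This fit needs validation against separate measurements, especially as experimental support for the procedure is thin and comes from cultures with serum. The repair makes growth feasible without validating lipid fluxes. If she later adds lipids, she should represent their uptake explicitly.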